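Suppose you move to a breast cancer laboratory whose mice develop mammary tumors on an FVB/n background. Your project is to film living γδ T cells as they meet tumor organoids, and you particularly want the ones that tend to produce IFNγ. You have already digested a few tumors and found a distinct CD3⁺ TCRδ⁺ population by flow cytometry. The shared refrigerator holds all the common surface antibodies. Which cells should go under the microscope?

Nearly everyone reaches first for NK1.1, having learned that it accompanies IFNγ production. That rule holds in C57BL/6J mice. In FVB/n lung and lymph nodes it runs backward, with more NK1.1 on CD27⁻ cells that lean toward IL-17, notably the lung's Vγ6⁺ cells. You could spend months filming the opposite subset.

Start from CD27 instead. Identify viable, single CD45⁺ CD3⁺ TCRδ⁺ cells, establish CD27 positivity against a fluorescence-minus-one sample, and save both sides of that line. Do not demand NK1.1 as a second credential. In this strain it has no proven benefit, costs you rare cells, and may concentrate contaminants.

Now, a tumor is a different tissue, and we cannot assume that the pattern carries over. Run a pilot displaying NK1.1 against CD27 in your digests. Then treat a little of each sorted fraction with PMA, ionomycin and brefeldin A for three hours and stain for IFNγ and IL-17A. If the CD27⁺ fraction is enriched for IFNγ producers, its untreated cells are the ones to film.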